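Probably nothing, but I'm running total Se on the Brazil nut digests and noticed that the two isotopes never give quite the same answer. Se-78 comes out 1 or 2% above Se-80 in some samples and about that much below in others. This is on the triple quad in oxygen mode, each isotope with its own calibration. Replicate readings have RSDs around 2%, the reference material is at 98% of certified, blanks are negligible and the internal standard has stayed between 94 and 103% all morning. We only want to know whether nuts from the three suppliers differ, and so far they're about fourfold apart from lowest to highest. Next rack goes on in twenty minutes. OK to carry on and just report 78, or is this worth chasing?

Carry on and report Se-78. A 1 or 2% disagreement in either direction is what you'd expect with 2% RSDs, and it is negligible beside a fourfold difference between suppliers. An interference would usually push one isotope consistently high, and your reference material, blanks and internal standard all look good.

For the remaining racks:

- Keep acquiring Se-80 as a free cross-check, and look again if a one-sided gap exceeds about 5 to 10%.
- Run a check standard and blank every ten or so samples.
- Dilute any digest above your top standard, since Brazil nuts can be very high.

When comparing suppliers, use independent nuts or batches as your replicates, because selenium varies far more between nuts than between readings.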